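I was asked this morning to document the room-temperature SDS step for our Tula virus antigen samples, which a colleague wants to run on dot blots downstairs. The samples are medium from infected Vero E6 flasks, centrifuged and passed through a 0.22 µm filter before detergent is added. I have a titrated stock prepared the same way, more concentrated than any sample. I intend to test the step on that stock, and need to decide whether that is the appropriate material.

Would a stock test flatter the treatment? It would if we were lysing monolayers, because hantavirus-infected cells can remain infectious in unheated SDS that works well against free virus. But our samples are spun and filtered, so they hold no cells, and the stock represents exactly what we will treat. Testing infected cells would add nothing here. I will go ahead with the usual suspension test at our working concentration and contact time, remove the detergent, check for surviving virus alongside recovery controls, and submit the result with its detection limit for approval.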